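An experiment left running can overwrite its own first result.

Take lotilaner, an insecticide that blocks a fly nerve channel when applied in advance. Arriving together with a little of the channel's natural activator, it initially increases the current, possibly by pausing at an activating position on the way to its blocking site. Pretreated cells never reveal this.

Or take yeast carrying a plant enzyme that oxidises a herbicide. After a day, the expected alcohol product can be absent, probably because it has been oxidised onward to an acid. Anyone seeking only the alcohol would call a working enzyme dead.

The chemistry differs, but both late readings misrepresent the beginning.

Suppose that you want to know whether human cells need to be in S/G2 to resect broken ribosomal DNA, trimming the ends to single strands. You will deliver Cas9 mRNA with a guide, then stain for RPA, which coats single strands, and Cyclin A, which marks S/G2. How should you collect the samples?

Like the insecticide and the yeast enzyme, the nuclease goes on working while you wait. The perishable result, corresponding to the extra current or the alcohol, is the gap between cell cycle stages. If G1 cells catch up, stage will seem irrelevant.

With another nuclease, I-PpoI, this happens. Resection is largely restricted to S/G2 for 2 hours after mRNA transfection, but G1 joins from about 4, possibly because repaired sites are cut again. For Cas9 it is only a suspicion, and the timing may differ.

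So fix at 0, 1, 2, 4 and 6 hours, continuing if cutting starts slowly. Compare stages at the earliest time when both show the damage marker γH2AX and S/G2 cells have RPA above background. Report later G1 signal separately, as resection after prolonged exposure.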